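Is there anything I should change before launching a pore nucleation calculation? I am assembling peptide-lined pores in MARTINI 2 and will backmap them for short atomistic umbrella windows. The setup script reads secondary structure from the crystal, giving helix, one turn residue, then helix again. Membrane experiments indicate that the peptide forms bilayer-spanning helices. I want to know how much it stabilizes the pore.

That single turn residue is what stands out. It removes helical dihedral restraints, so peptides can enter the pore as U shapes and stay that way for microseconds. Short atomistic windows preserve them, potentially raising the pore's free energy by tens of kJ/mol without any visible drift.

Follow your membrane data and mark the whole chain as helix. It can still bend after backmapping. Count spanning versus U-shaped chains at both resolutions. Not every lab finds the same benefit, so check with a separate hinged preparation if resources allow.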